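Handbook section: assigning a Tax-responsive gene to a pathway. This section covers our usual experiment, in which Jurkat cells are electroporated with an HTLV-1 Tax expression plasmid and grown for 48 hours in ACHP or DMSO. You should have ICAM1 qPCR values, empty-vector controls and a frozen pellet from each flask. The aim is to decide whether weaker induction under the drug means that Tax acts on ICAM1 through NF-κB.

1. Blot every pellet for Tax, staying within the linear range. NF-κB helps keep Tax stable in T cells, so ACHP may remove the inducer itself, whatever promoter drives it. Published experience is mixed, which is why you must look in your own samples.
2. Run Tax qPCR too. Protein falling further than message suggests a post-transcriptional effect, and steady message alone guarantees nothing.
3. If protein is unchanged, interpret ICAM1 normally. Otherwise, prepare a descending Tax plasmid series in DMSO, topped up with empty vector. Graph ICAM1 fold change against Tax protein to learn what scarcity alone does.
4. Read off the fold change predicted at the treated sample's Tax level, and compute (observed − 1) / (predicted − 1). A value close to one is compatible with Tax loss alone, while a much smaller one supports a further NF-κB requirement. Predictions near baseline decide nothing.
5. Never just divide ICAM1 by band intensity, because the response may be curved.
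6. Apply the same matching to M22 and dominant-negative IκBα. Both can also deplete Tax, so all three tests can agree and still mislead.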